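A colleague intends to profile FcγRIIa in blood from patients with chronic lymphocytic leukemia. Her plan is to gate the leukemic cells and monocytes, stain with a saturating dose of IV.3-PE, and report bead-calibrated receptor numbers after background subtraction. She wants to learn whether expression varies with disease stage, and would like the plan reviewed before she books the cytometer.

These leukemic cells are B cells, which usually carry FcγRIIb. In healthy blood, saturating IV.3 binds that receptor on B cells, and the signal survives background subtraction. How much this would inflate FcγRIIa counts in patient cells is unsettled, and findings vary among laboratories.

She should incubate with unlabeled 2B6 N297Q, an FcγRIIb blocker, at 10 µg/mL before staining. It works on healthy B cells, and she should test it on hers by running the first samples with and without it. IV.3 must stay saturating to avoid an undercount. I would approve the plan with that block added.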